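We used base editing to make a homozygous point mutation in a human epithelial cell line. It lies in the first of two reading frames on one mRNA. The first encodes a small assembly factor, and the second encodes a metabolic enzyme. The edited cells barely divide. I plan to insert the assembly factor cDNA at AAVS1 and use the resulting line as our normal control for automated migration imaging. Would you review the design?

I would insert both reading frames, intact and with their natural spacing. Your edit could destabilize the shared mRNA or alter its translation, lowering the enzyme even though its coding sequence is untouched. Cells given only the assembly factor might then divide again yet migrate poorly, making real defects look small by comparison.

1. Build the complete cassette with a promoter that you have shown to rescue. Keep the single cDNA as a diagnostic comparison.
2. Quantify the enzyme in replicate lysates from parental cells, edited cells and both complemented lines. Normalize each signal to its loading control, and divide by the normalized parental value.
3. Look for low enzyme that recovers only with the complete cassette. That pattern indicates that the edit affects both proteins.
4. Compare migration directly with parental cells, since renewed growth is too lenient a test.
5. Test for excess by placing zero, one or two cassettes in parental cells, alongside empty AAVS1 insertions.

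Evidence for such depletion is narrow, and your edit may behave differently. If the enzyme is demonstrably normal, the single cDNA will do.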